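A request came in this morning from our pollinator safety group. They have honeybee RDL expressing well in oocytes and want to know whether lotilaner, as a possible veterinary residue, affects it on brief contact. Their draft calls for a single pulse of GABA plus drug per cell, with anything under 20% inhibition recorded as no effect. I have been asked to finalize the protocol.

The single pulse worries me most. An allosteric antagonist can increase current when it first arrives. With low GABA on previously unexposed Drosophila RDL, 100 nM lotilaner gives a first peak of about 1.3 times control, and inhibition to about 0.7 times control appears only on subsequent pulses. This draft would call that no effect. The evidence is confined to the fly receptor at one concentration pair, so I need to find out what the bee receptor does.

First, I will measure its GABA concentration-response curve and work at about EC10 or lower, leaving headroom for an increase and keeping desensitization small.

Second, I will use only oocytes that have never encountered the drug. Each gets five 30-second GABA pulses at one-minute intervals, and the responses must be stable.

Third, I will continue on that schedule with five pulses in which lotilaner and GABA arrive at the same moment.

Fourth, I will score both the peak and the current at 30 seconds as 100 × test value / equivalent value from the final control pulse. Every pulse gets its own column, and changes in either direction count. Averaging across pulses could erase a real effect.

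Fifth, I will put fresh cells through the same sequence with a known open-channel blocker and with lotilaner's inactive enantiomer. The blocker should cut the current during its first pulse, and the enantiomer should hold within about 10% of control. I need its chiral purity checked, since a little active contaminant could matter at high doses.

Sixth, I will obtain potency from different cells, using about 75 seconds of preincubation per concentration and GABA near EC50. That curve cannot reveal an initial rise and could overstate block on brief contact.

My report will give onset and potency separately, without claiming that either establishes the effect in living bees.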